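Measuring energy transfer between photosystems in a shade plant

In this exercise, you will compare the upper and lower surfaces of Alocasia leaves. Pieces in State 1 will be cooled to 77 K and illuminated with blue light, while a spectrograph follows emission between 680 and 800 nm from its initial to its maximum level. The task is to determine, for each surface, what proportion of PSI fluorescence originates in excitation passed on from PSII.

The answer depends on which wavelength represents PSI, because light emitted directly by PSII into that channel behaves like transferred excitation. The far end of the spectrum may look safest. In these leaves, however, Fv/Fm passes through a trough near 750 nm and recovers towards 780 nm, so apparent transfer grows beyond the trough. A long PSII tail is one possible cause, but the explanation is unsettled.

Begin by plotting R = Fv/Fm for each surface in 10 nm steps between 730 and 780 nm. Take the lowest point as your first candidate channel. Obtain R at 690 nm as well, and evaluate the transferred proportion:

S = [R(λ)/R690 − γ]/(1 − γ)

Here γ denotes the fraction of Fm that comes straight from PSII. The equation assumes that only PSII emits at 690 nm and that PSI's intrinsic fluorescence holds steady during induction.

Next, plot S against γ. An interval of 0–0.20 serves at 760 nm, although larger shares are possible. The two surfaces need not have the same share, and comparing them at equal γ can never reverse their order. Present both curves, and call the surfaces different only if the gap remains when γ varies independently.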